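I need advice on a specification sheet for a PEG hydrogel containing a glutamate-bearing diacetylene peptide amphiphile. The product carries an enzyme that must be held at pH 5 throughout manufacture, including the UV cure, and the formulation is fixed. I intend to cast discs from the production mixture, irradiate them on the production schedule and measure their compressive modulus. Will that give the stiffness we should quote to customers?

Yes, it will. Curing pH needs reconsidering when you are free to choose it and want the stiffest gel, since one such peptide polymerizes less in acid and gives PEG composites roughly half as stiff at pH 5 as at pH 7.

Your product must be cured at pH 5, so any polymerization lost there belongs in the answer. Neutral discs would describe a material that customers never receive. Cure replicate discs at pH 5 with the production exposure, and quote their mean modulus and spread.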